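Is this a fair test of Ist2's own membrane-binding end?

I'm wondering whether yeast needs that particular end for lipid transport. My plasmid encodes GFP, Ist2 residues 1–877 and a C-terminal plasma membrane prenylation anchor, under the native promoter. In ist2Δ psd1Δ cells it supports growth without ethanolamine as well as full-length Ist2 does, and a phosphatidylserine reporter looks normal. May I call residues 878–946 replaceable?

Best answer: Yes, for the functions you measured. Removing those residues causes trouble when it leaves the long disordered linker loose at one end, because Ist2 can then mislocalize and apparently aggregate. Your prenylation anchor keeps both ends attached, so the ordinary rescue interpretation holds and no redesign is needed. Report that another plasma membrane anchor can substitute, which leaves open whether tethering itself is required. Experience with such constructs is mixed between labs, so confirm with the usual image, beside full-length Ist2, that your peripheral patches overlap a tricalbin.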